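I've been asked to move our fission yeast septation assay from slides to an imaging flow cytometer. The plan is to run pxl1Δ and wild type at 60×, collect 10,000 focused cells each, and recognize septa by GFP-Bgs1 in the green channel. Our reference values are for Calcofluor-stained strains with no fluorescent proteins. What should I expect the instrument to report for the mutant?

Along with the instrument, I would be exchanging a native protein for a fusion, and assuming that the two work alike. An added domain can block contacts or make new ones while still glowing in the right place. I remember that a light-driven pump in frog eggs can lose its current when its tail is tagged, possibly through obstruction or poor surface delivery.

My counterpart to the pump is Bgs1, which makes the septum I'm counting. That tells me where to look, but the direction is a separate fact: GFP-Bgs1 partly rescues ring sliding and septation in pxl1Δ. So I expect a milder mutant than the usual 45–50% septated, with about 30% of septa off center. I might wrongly fault the cytometer, or mark down Pxl1's importance with impressively narrow error bars. I can't predict the exact figure, since gating may add its own bias.

I'll stain both genotypes, with and without the tag, with Calcofluor, and split each sample between slides and the cytometer's violet laser. Differences between methods should expose instrument effects, and differences between tagged and untagged mutants should reveal the rescue. Pxl1's effect size will come from the untagged pair.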